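Can an antibody recognise a protein in one arrangement and overlook it in another? Some antibody fragments against HIV's envelope protein turn up in electron micrographs on isolated subunits, while closed clusters of three remain bare. Adjacent subunits probably shield the target patch, since more open clusters can be caught intact with fragments attached. What an antibody reveals, then, depends partly on how its target is assembled.

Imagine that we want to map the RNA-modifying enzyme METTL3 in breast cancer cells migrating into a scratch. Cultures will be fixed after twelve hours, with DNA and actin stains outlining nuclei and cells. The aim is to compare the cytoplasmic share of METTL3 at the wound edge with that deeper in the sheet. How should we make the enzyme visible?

A protein living in two compartments may be packaged differently in each, and wherever the packaging covers the recognised patch, it will seem rarer than it is. Nuclear METTL3 could be as accessible as the isolated subunit, and cytoplasmic METTL3 as shielded as the closed cluster. A real accumulation in the cytoplasm of migrating cells would go unnoticed.

That explanation is unproven, but the practical difference between antibodies is known. The popular Abcam ab195352 gives little or no cytoplasmic staining, even though it passes knockdown validation and finds both pools on western blots. Proteintech 15073-1-AP stains both, and is the one to use.

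Set its dilution using METTL3-depleted cells. Next, drive the enzyme into the cytoplasm of control cultures with 5 mM aspirin and 3 mM nicotinamide for 24 hours. Turn to the scratches once staining, fractionation and tagged METTL3 all report that shift.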